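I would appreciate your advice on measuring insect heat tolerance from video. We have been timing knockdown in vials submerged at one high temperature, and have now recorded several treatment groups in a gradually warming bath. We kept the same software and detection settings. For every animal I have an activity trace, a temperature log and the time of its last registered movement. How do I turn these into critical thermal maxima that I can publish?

Validate the ramp separately before converting those times. Your settings may miss faint twitches and score static knockdown far too early, yet still overestimate the ramp limit. The probable reason is that bubbles, debris or flicker during warming exceed the static threshold after coma. One such event shifts the result by its delay multiplied by the ramp rate.

Start by scoring a subset manually from every treatment in both assays. Subtract manual from automated endpoints, and test for method effects and method-by-treatment interactions. This matters most, since the tendency to overshoot is not established across rigs.

Next, send dead insects through a complete ramp to obtain a threshold for each species. Total the activity in roughly 15-second bins, subtract the threshold, and zero any negatives. Plot the result against logged temperature, view endpoints that come long after the collapse, and recheck against your manual scores.

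Also compare last midline crossing and total distance, which can expose treatment effects that last movement hides. Report how many animals never cross. Present any unvalidated limits as relative measures that are more likely high than low.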